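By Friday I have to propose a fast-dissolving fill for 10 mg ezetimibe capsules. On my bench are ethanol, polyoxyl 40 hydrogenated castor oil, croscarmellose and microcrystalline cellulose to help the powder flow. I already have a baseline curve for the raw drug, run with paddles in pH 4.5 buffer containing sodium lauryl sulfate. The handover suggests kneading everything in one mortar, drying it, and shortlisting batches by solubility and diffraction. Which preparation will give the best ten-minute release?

A rushed shortlist could favor a very soluble, mostly amorphous batch that releases more slowly than a dry blend. Drying ezetimibe with cellulose can do that, and extra surfactant may not rescue it. I will knead the solution into croscarmellose alone, dry it, and add cellulose last, which could about double early release. Still, drying with cellulose speeds some other formulations, and results differ by lab. I will verify the ranking against a dry blend and the one-mortar preparation, holding composition and sieve fraction constant.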